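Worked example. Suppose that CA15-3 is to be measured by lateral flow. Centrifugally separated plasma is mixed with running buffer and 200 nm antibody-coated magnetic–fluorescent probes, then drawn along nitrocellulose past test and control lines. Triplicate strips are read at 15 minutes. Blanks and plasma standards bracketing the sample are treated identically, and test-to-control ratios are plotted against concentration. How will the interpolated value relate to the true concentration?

Start with what produces the signal. CA15-3 binds the antibody-coated probes, and these complexes are captured at the test line. Probes that continue along the strip are captured at the control line. Within the working range, more CA15-3 gives a higher test-to-control ratio, and taking the ratio helps cancel differences in probe loading and illumination between strips.

Next, consider the reading time. Some 200 nm probes may still be moving and binding at 15 minutes, so the ratio could differ from the one obtained at 25 minutes. For this to bias the result, however, the sample would have to be at a different stage of development from the standards, for example because it was read later or flowed at a very different rate. Here both are plasma, mixed with the same buffer, run on the same kind of strip and read at the same time. If the ratio has reached only, say, 80% of its final value at a given concentration, that applies equally to a standard and a sample of that concentration. The calibration curve already includes this incomplete development, so equilibrium is unnecessary. A few seconds of timing variation out of 900 will contribute very little.

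Finally, consider the interpolation. The blanks establish the background, and the standards bracket the sample, so no extrapolation is required. Suppose, for illustration, that the 25 and 50 U/mL standards give ratios of 0.40 and 0.70, and the curve is approximately straight between them. A mean sample ratio of 0.55 then corresponds to 37.5 U/mL. Dilution in running buffer needs no separate correction because the standards underwent it too.

The interpolated value will therefore match the true CA15-3 concentration, within the ordinary uncertainty of the triplicate strips and the fitted curve.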